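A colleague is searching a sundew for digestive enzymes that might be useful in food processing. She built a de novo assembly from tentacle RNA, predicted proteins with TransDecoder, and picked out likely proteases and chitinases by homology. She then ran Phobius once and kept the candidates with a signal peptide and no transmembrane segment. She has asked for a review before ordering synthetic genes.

Hold the order and retest the rejected enzymes that have an early helix, using corrected starts. TransDecoder sometimes translates sequence lying ahead of the true start codon. With that false extension attached, a secreted enzyme's signal peptide can be scored as a membrane helix, so the present filter may have removed good candidates.

Include both complete and 5′-partial ORFs. Where there is no signal peptide and a helix begins in about the first 70 residues, restart the sequence at the closest methionine preceding the helix. If there is none, leave the candidate unresolved. Submit the shortened sequences to Phobius, accept only those that acquire a signal peptide, and combine them with the earlier positives before screening out remaining helices. The figure of 70 is only a starting guess, so look further in if rescues are common near that limit.

Label the recovered enzymes on the order sheet. A clipped membrane anchor can mimic a signal peptide, so confirm that related plant enzymes begin near the new start and that a second predictor supports the cleavage site.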